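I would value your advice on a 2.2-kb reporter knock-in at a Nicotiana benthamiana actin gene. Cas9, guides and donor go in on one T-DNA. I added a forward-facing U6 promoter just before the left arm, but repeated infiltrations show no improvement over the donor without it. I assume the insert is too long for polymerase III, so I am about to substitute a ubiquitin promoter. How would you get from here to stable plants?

Data like yours can arise when the promoter is suitable but sits at an unhelpful end of the donor. Length need not be the trouble, since U6 can help with inserts around 2 kb. Opening the duplex may not require transcription all the way across, although that mechanism is unproven.

1. Postpone the swap and put U6 outside the right arm, directed antisense to the insert. Keep both current donors for comparison, with release guide sites around every complete module.
2. Infiltrate all three with the same nuclease and guides, using an in-frame reporter with an intron. Express day-two activity as a ratio to the promoterless donor, over at least three independent runs.
3. Transform with the strongest. Evidence on which end wins is limited, but if you cannot screen, choose the right-end reverse design. The promoterless donor may give no lines.
4. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of an event at frequency p. Assuming 3%, that means about 100.
5. Sequence both junctions from beyond the arms, and verify an intact insert and its segregation in progeny.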